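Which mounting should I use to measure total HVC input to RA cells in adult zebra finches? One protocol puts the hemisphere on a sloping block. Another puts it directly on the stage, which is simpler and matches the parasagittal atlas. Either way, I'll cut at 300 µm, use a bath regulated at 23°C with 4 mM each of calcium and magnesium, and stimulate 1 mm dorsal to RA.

People comparing amplitudes tend to worry first about temperature drift, but your regulated bath takes care of that.

What separates your options is the direction in which they pass through a fiber bundle. An atlas plane displays where structures sit, whereas a recording needs the cables between them to be continuous. Even a modest slant can carry a cable out of a thin sheet of tissue.

Although HVC and RA have similar lateral coordinates, the axons joining them probably leave a parasagittal slice. Enough remain to give a respectable response, so you could underestimate total input without any warning.

Start with the sloping block, since it can preserve connections that flat mounting loses. The slope should be about 26°, with the cut medial surface against it and the dorsal side lowest. Pick the slice showing the most RA and the most entering fibers.

This advice rests on informal observation, so verify it by giving the two hemispheres of a few birds one mounting each. Call a current maximal only if a threefold stronger shock leaves it unchanged. Roughly 0.8 nA is plausible for tilted slices under your conditions, with wide scatter. Keep the block if it raises the maxima while single-fiber amplitudes stay about the same.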